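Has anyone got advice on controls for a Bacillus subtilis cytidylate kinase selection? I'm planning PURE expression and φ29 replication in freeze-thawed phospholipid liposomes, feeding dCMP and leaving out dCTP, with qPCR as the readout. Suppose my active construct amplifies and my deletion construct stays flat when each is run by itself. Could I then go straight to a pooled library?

What stands out is that your gene's benefit is a free nucleotide. With guanylate kinase in DOPC/DOPE/DOPG/cardiolipin liposomes, kinase-free templates also stay flat alone, yet replicate substantially beside separately encapsulated producers. Your controls would miss that.

Begin with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%, on freshly coated beads. Leaving those at −20 °C beyond two days can spoil the reaction. Load your constructs separately and complete the freeze-thaws. Then incubate deletion liposomes alone and 1:1 with producers, with DNase outside. Use template-specific qPCR to get the deletion's end/start copy ratio in each condition. A higher ratio in the mixture means neighbors are feeding it.

You might ask whether cholesterol is certain to help. For guanylate kinase, it gives producers roughly double the advantage in such mixtures, though inactive DNA still amplifies. For cytidine nucleotides, neither the extent of cross-feeding nor the improvement is established, so it is a starting recipe to test. The mixing comparison detects cross-feeding by any route, so do that before loading your library.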